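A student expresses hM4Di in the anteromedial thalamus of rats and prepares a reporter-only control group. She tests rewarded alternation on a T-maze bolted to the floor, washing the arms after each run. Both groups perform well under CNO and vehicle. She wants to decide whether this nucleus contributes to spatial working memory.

The inhibition is partial, and the arms never move.

1. Why does that matter? Impaired rats may compensate using each arm's appearance and texture, which washing preserves.

2. What should she add? She should rotate a symmetrical cross maze between sample and choice, unpredictably varying angle (90° or 180°) and direction to make all intramaze cues unreliable. The start stays south, north is blocked, and reward lies opposite the sample's room location.

3. When should she test? After at least four drug-free rotation sessions, she should compare CNO with vehicle in both groups on both versions.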